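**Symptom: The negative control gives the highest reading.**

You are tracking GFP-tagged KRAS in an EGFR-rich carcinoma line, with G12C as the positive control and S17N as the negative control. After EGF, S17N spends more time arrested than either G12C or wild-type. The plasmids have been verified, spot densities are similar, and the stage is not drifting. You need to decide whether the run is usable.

**Likely cause:** The run may be sound. Slow upstream partners arrest KRAS just as downstream ones do. S17N probably stays attached to its activator SOS1, whose trapped fraction after EGF is roughly double that of the effector BRAF.

**Remedy:** Make EGFR-inhibited wild-type your negative control. Track SOS1 and BRAF under your stimulation conditions, then test S17N for low GTP loading by pull-down and for SOS1 colocalization by two-color imaging. Reports of this effect are inconsistent, so accept the explanation only if depleting SOS1 reduces the arrests in your line.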